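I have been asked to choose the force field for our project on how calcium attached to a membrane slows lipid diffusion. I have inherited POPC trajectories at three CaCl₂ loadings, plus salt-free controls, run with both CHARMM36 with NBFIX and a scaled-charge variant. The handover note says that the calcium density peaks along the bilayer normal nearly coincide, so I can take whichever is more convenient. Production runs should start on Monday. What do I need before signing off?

The project depends on calcium holding on to lipids, and those peaks only tell me its depth. Water penetrates the headgroups, so a hydrated ion can sit level with a coordinated one. NBFIX suppresses direct contact while letting ions stay there. I could therefore pick a model with a reasonable profile and very little of the binding we want to study. I need to count contacts.

1. I will select every phosphate and ester carbonyl oxygen.
2. I will locate the first minimum of the Ca–O radial distribution function in each model, expecting about 0.325 nm, and check that nudging this cutoff barely changes the count.
3. In each frame, I will count ions whose minimum periodic distance to any selected oxygen is below the cutoff. An ion bridging three lipids still counts once.
4. I will average over frames and divide by the lipids in both leaflets.
5. I will estimate bulk calcium as 55.5 M times the ion-to-water ratio farthest from the bilayer, since stronger binding leaves less in solution at the same loading.
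6. I will plot bound ions per lipid against bulk concentration, one point per run, alongside an experimental isotherm.

I expect charge scaling to fall slightly below experiment and NBFIX well below. For an independent check, I will calculate the headgroup α and β order parameters, S = ⟨3cos²θ − 1⟩/2, with θ between the C–H bond and the normal. Their shifts from the salt-free controls track bound charge, so a response weaker than NMR at the same bulk concentration would indicate underbinding.

I also need to see repeated binding and release, because stuck ions give a steady count too. Then I can recommend the model closer to experiment. If we later add phosphatidylserine, I must include its carboxylate oxygens and compare again, as NBFIX may no longer bind less.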